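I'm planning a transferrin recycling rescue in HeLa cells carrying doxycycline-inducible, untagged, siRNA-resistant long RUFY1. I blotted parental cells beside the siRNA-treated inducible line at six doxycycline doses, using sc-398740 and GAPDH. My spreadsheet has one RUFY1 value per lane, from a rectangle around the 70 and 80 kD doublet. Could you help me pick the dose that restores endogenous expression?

Go back to the images before choosing a dose, because your rectangle includes signal that should not count as RUFY1. This antibody's 70 kD band persists after knockdown in HeLa, despite running where the short isoform belongs.

A constant contaminant makes every dose look closer to parental than it is. If it supplies a fraction f of the parental sum, observed ratio = (1 − f) × true ratio + f. With equally bright parental bands, restoring only half the protein would read as 75%.

1. Redraw each rectangle around 80 kD only, and sample background clear of both bands. Run a longer gel if they touch.
2. On a dark-background image, multiply box area by the difference between band and background means.
3. Normalize to GAPDH and divide by the parental mean on that blot.
4. Choose the dose closest to 1, and describe it as matching endogenous long-isoform RUFY1. Total RUFY1 remains unmeasured.

The band assignment has had little independent checking, so include parental cells treated with siRNA against all isoforms. Your new measurement should drop sharply in that lane.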